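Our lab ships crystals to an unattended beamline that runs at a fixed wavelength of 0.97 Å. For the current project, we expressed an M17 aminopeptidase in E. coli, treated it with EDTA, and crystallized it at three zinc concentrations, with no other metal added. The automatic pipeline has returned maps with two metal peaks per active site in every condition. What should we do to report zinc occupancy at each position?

Most people would refine zinc occupancies and cite the anomalous peaks as confirmation. However, a full manganese site mimics zinc at about 0.8 occupancy and also scatters anomalously at 0.97 Å. Manganese acquired in E. coli can survive EDTA and zinc addition at both M17 sites. Nobody knows how often, so identify your metals before quantifying them.

Request a tunable beamline and send back-soaked crystals. For each, order an X-ray fluorescence spectrum (manganese emits at 5.90 keV, zinc at 8.64 keV) plus datasets at 0.98 and 1.305 Å, which flank zinc's 1.283 Å edge.

Preserve the Friedel differences and build anomalous maps with model phases and a common resolution limit, checking noise against sulfur peaks. Zinc loses about four-fifths of its peak at the longer wavelength, while manganese gains about 60 percent. Mixtures fall between. Fluorescence separates manganese from iron, cobalt, nickel, and copper, which also gain. Then refine each site's occupancy separately.

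If new data are impossible, compare your metal and sulfur anomalous peaks, obtain elemental analysis, and label the assignment provisional.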